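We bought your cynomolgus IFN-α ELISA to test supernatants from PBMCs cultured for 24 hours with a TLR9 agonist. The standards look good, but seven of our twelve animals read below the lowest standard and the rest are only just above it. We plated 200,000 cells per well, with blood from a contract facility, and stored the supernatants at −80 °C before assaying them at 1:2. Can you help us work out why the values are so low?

Most likely the cultures made very little IFN-α, since your good standards suggest the ELISA is working. The response comes almost entirely from plasmacytoid dendritic cells (pDCs), which are rare and fragile. I'd consider these causes, in order:

- The pDCs may have deteriorated before plating. Overnight shipping or cryopreservation can sharply reduce IFN-α despite good overall viability. Request heparinized blood, kept at room temperature, and aim to isolate and stimulate within eight hours of collection.
- The agonist may be a weak IFN-α inducer. Class B CpGs such as ODN 2006 mainly activate B cells. Use class A (ODN 2216) or class C (ODN 2395), testing 0.3, 1 and 3 µM.
- There may be too few cells. Your wells probably contain only a few hundred pDCs, so try 500,000 to 1 million PBMCs in 200 µL in round-bottom wells, still for 24 hours.

Check the CpG class and collection times first. Then run fresh blood from three animals at both your current and the higher density, comparing medium alone, your agonist, ODN 2216 and R848 (about 1 µg/mL). If possible, hold some blood overnight and repeat. A drop after holding implicates transit, while a response to ODN 2216 but not your agonist implicates the stimulus. If only R848 works, the pDCs are functional, so check your CpG stocks and doses.

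Storage at −80 °C and a 1:2 dilution are unlikely to be responsible. You can rerun leftover supernatants neat if the kit instructions allow, and spike one with standard. Recovery of about 80 to 120% argues against matrix interference. If everything stays low, send us the lot number and raw absorbances so we can look into detection, including IFN-α subtype coverage.

If same-day delivery is impossible, ask the facility to stimulate on site and ship frozen supernatants. For now, report the seven low animals as below the quantification limit rather than as nonresponders.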